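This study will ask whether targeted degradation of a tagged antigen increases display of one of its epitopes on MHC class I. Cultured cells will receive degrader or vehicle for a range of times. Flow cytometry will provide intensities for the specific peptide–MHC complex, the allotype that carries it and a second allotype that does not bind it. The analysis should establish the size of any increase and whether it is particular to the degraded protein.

The primary outcome will be 100 × (1 − untreated/treated), using epitope signals after subtraction of stained antigen-free background. The presenting allotype's total will be a separate outcome, because degrading one antigen can raise it, as is established for H-2Kb in BMC-2 macrophages. Using it as a denominator would then understate induction, and requiring it to remain constant could exclude a specific response. We will classify an epitope increase as specific when treatment leaves antigen-free cells, cells expressing untagged antigen and the non-presenting allotype unchanged.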